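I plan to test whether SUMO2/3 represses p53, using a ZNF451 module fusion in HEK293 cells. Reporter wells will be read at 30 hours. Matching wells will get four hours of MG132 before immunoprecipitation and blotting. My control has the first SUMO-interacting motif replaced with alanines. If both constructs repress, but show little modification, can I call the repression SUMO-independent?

Best answer: Your two readouts face different amounts of competition. Wherever a finite pool is shared out, a low score can reflect who else is collecting. In transcript assembly, for instance, a correct sequence gets a bottom grade when a longer one takes its reads.

By analogy, proteins piling up in your blotting wells may take SUMO2/3 away from the fusion. The blot would then understate modification in the reporter wells, and you could dismiss the real cause of repression.

Blot cells without MG132 before concluding anything. The drug can diminish modification by this module, probably through loss of free SUMO2/3. Results vary among labs, so keep a treated well for comparison. Your control also needs both motifs mutated, because the first-motif mutant can still modify and repress p53 in cells. Finally, give a parallel well 5 µM ML792 for four hours to block SUMO activation, which should erase genuine conjugates.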